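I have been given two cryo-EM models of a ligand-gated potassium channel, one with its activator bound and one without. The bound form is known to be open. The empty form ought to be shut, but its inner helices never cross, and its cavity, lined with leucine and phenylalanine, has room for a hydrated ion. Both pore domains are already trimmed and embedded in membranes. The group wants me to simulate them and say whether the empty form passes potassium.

With the outer domains missing, my instinct is to hold the backbone throughout. But a greasy cavity can close by expelling water, and that may require the helices to draw together and turn their side chains inward. Holding them could make a closed channel conduct, even with every side chain free.

So I will minimize both models, let them fill for 50 ns under backbone restraints, and then remove every protein position restraint. Each gets at least 200 ns without voltage, extended until cavity water, cross-pore Cα distances, side-chain orientations and hinge hydrogen bonds level off.

Next come five to ten unrestrained 1 µs replicas at 300 mV in 1 M KCl. The field is voltage divided by box height, and the current is net charge transferred divided by time.

I will say "non-conducting" only if water and current both fall far below the bound form's. Any shrinkage must be modest, repeatable and missing from that control, with the tetramer intact. Even then, I will have described a relaxed model without proving that cells use it.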